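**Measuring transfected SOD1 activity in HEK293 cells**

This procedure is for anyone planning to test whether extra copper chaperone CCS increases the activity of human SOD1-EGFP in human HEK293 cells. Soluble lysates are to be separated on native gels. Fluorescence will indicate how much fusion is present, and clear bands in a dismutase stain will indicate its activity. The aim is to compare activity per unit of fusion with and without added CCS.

First establish whether the cells' own SOD1 runs where you intend to measure. In mouse NSC-34 lysates on 7.5% Tris-glycine native gels, it lies too close to C-terminally tagged human SOD1-EGFP for accurate densitometry. The same may happen in HEK293 cells.

1. **Prepare lysates without the fusion.** Include identically treated untransfected cells, plus cells given CCS alone. These reveal host activity, which a fluorescence scan cannot show.

2. **Pour a Tris-glycine native gel.** Use 4.5% stacking and 7.5% resolving layers, each at pH 8.8. Leave out SDS and do not boil samples, because the enzymes must remain active.

3. **Load each control beside its fusion sample at equal protein.** An underloaded control would understate the host contribution.

4. **Apply 60 V for 30 minutes, then 125 V for 2.5 hours, at 4°C.** Cooling protects the native proteins.

5. **Image fluorescence first.** Expose sufficiently to locate faint fusion monomers, since an overlooked band could coincide with host clearing.

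6. **Stain the same gel for activity and align the images.** This lets you inspect the controls at every fusion position you plan to quantify.

7. **Let the control lanes decide the tag.** This step matters most, because host clearing within a measured band is counted as fusion activity. It reveals overlap without explaining why the proteins run together.
   - If there is no host band, correct loading or staining and repeat, because a blank lane cannot demonstrate separation.
   - If a host band is visible and the fusion positions remain at background, continue with EGFP.
   - If host clearing reaches a fusion position, try tdTomato or altered gel conditions and repeat these steps. The case for tdTomato comes from its practical use in NSC-34 lysates.

8. **Quantify once the bands are separate.** To correct for expression, divide fusion clearing by the corresponding fluorescence, excluding the host band. Compare that ratio with and without added CCS.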